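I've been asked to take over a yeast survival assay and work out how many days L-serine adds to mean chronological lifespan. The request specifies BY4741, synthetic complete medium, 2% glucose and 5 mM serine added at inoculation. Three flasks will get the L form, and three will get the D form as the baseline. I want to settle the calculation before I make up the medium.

A quick L-minus-D figure would come out too low if my baseline flasks were themselves living longer. That really happens in this strain and medium with 10–30 mM D-serine, and at those concentrations I would need untreated cultures to see the whole benefit.

My request says 5 mM, though. At that dose, in BY4741 on synthetic complete with 2% glucose, D-serine doesn't alter lifespan. Every one of those conditions matches mine. L-serine does work at 5 mM, so I have no reason to raise the dose in search of a signal.

The total benefit is (L − D) + (D − untreated). My second term is zero, which leaves exactly the comparison I was asked to make.

I'll inoculate the six flasks together, sample them on the same days, and get a mean lifespan from each survival curve. I'm keeping D-serine as the baseline and reporting the difference between the groups, with its confidence interval, as the days added by L-serine.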